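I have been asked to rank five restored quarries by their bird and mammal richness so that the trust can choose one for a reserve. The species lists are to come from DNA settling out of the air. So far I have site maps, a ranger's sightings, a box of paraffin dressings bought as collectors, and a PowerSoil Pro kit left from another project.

My ranking can only be as good as the lists, so I need to settle the supplies first. Grease sounds ideal for holding dust, but whatever it holds must also extract and amplify. Even with a favourable kit, I would expect paraffin to give around half the taxa of dry cotton extracted with DNeasy Blood & Tissue. With lists that short, chance detections could decide the winner.

Buying cotton and using up the soil kit won't solve it, because cotton's advantage depends heavily on the extraction. I'll order both sterile gauze and DNeasy.

Each quarry gets sixteen 7.5 cm squares on decontaminated steel rings for two days. I'll freeze them at −20°C, give each intact square an hour of lysis with no bead beating, and amplify with general vertebrate primers and with mammal primers plus a human blocker.

Before ranking, I'll set livestock and pets aside and plot accumulated wild taxa against collectors. Curves that still climb mean more sampling. Support for this pairing is narrow, so I'll try one quarry first and check it against the ranger's sightings.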